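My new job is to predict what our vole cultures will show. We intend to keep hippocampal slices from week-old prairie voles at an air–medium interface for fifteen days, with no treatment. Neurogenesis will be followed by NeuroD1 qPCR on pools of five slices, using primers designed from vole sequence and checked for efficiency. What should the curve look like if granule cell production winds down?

Poor amplification is what everyone fears with an unusual species, but the primers are matched and checked. I am less sure about carrying a marker from intact brain into cultured tissue and then grinding the tissue up. A homogenate reports every copy of a message, whoever made it. If culture changes which cells express the gene, or for how long, the total need not follow the cells I care about.

I want to count on NeuroD1 to reflect differentiating progenitors, which would predict a falling curve. Yet I know that in slices from week-old mice it can stay close to its initial level for two weeks while granule cell production loses about 90%. Possibly the maturing neurons keep expressing it, though nobody has shown that. Voles may differ, but a flat line is plausible, and I could wrongly announce that their slices sustain neurogenesis.

I'll add DCX and Hes5. On the modest mouse evidence, they drop to around half by day 3 in untreated slices and then to 20–30%, so that is my tentative prediction for them. I need freshly cut tissue as the baseline, followed by days 1, 3, 7 and 15. Sister slices will get BrdU for 48 hours from day 0 or day 7, then 14 more days before I count BrdU/Prox1 cells per dentate area. If those counts fall and NeuroD1 doesn't, I'll discard it as a readout.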